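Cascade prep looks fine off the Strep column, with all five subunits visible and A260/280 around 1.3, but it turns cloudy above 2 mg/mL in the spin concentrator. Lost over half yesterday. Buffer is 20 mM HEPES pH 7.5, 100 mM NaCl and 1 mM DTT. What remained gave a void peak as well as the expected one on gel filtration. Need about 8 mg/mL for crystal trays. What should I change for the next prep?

Raise the salt first, since 100 mM NaCl is probably too low for concentrated Cascade. Your A260/280 is reasonable for a crRNA-bound complex.

1. Use 300 mM NaCl, 5% glycerol and 1 mM TCEP in your HEPES buffer. Beforehand, compare 150, 300 and 500 mM NaCl by concentrating small aliquots of leftover material.
2. Run gel filtration before the final concentration and discard the void, because aggregates can seed further losses. If it has a much higher A260/280, add nuclease at lysis and a 500 mM salt wash.
3. Concentrate in five-minute spins at about 2,000 g, mixing between them to prevent buildup at the membrane.

If it still clouds, try 50 mM each of arginine and glutamate, or set trays at the highest clear concentration, since 3 to 4 mg/mL may suffice.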